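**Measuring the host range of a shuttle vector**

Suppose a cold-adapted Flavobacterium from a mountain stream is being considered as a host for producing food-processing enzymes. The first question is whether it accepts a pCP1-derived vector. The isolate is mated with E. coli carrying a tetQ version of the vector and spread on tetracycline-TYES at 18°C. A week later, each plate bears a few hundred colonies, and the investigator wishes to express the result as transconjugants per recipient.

A selective plate counts every cell that manages to grow, including those that escape the drug without a plasmid. In the related F. psychrophilum, escape on tetracycline-TYES can reach hundreds of colonies by days 6–7, as many as a successful mating yields. Such a count establishes neither success nor failure.

Evidence for this behavior is narrow, and tetracycline works in some Flavobacterium experiments, so each new host needs its own check. Perform a second mating using the same donor strain without the vector, with equal cell numbers, plates and incubation time. Read both daily. Retain tetracycline if this control remains bare and restreaked candidates yield plasmid on extraction.

If the control grows comparably, change the selection before adjusting the mating. Put the aac(6′)-aph(2″) coding sequence in place of that of tetQ, under the existing expression signals. In F. psychrophilum, 10 µg/mL gentamicin should give transconjugants in about 3–4 days with a clean control, but verify that this dose suppresses the new isolate. Finally, multiply the colony count by the fraction confirmed and divide by the viable recipients plated.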